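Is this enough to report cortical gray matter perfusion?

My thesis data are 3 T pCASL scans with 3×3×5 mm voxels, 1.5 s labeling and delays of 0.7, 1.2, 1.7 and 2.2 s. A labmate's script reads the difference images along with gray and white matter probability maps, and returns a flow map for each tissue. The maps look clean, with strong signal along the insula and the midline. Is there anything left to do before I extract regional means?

Your script reads only two tissue maps, which means it assumes cerebrospinal fluid (CSF) contributes nothing. The insula and midline cortex border large fluid spaces, and these contain both labeled water and arteries. Their signal gets pushed into gray matter, typically raising cortical estimates by something like 10% at ordinary delays.

Give the script the CSF map too, resampled to the same grid. After fitting and removing the arterial component, solve this by least squares in a moving 5×5 kernel at all four delays:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

The p values are your tissue fractions and the m values are the pure signals. Get flow by fitting your kinetic model to mGM.

Proof of better accuracy is limited to simulations, so compare with your old output. Drop voxels above 30% white matter and plot the relative change in 10% gray matter bins. Expect little change above 90% gray matter.

Don't present mCSF as a blood–CSF exchange map. It soaks up arterial signal even after you mask vessels.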